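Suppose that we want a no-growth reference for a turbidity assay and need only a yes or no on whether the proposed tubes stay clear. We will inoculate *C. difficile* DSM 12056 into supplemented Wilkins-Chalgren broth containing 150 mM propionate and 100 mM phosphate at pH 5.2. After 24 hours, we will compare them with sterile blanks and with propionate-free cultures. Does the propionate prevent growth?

Begin with what produces a reading. Turbidity is the background of the medium plus light scattered by cells. Let G(a, b) be the increase over the starting reading at acid concentration a and buffer concentration b. The fraction of growth that survives the acid is then

R(b) = G(a, b) ÷ G(0, b).

An assay with one buffer concentration gives one value of R. Treating that value as the acid's own effect assumes that R would be the same at other values of b. The buffer-only control supplies just the denominator, so it cannot test that assumption.

The assumption fails for this strain at pH 5.6–6.1. There, propionate alone leaves some growth, and 100 mM phosphate nearly eliminates the remainder while leaving acid-free cultures unharmed. At those pH values we would measure R at 0, 10, 50 and 100 mM buffer and follow pH throughout.

Our tubes, however, are at pH 5.2, where this much propionate prevents growth with or without phosphate. The numerator is effectively zero either way, so R is zero wherever the acid-free culture grows. Phosphate has no remaining growth to suppress, and varying it cannot change our yes or no.

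The ordinary procedure therefore follows.

1. Prepare the broth with and without propionate, and adjust both to pH 5.2 after all additions, because the argument depends on that pH.
2. Inoculate replicates equally, keep sterile blanks of both broths, and take starting readings.
3. Incubate anaerobically for 24 hours, then read turbidity and confirm the pH.
4. Check that the propionate-free cultures grew. Expect them to be thin, since 100 mM phosphate alone costs half or more of the turbidity at this pH. They need only rise clearly above background.
5. Score growth as prevented if the propionate tubes rise no more than the blanks vary.

If the controls grow and the propionate tubes stay clear, answer yes and adopt them as the reference, with the buffer as planned.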